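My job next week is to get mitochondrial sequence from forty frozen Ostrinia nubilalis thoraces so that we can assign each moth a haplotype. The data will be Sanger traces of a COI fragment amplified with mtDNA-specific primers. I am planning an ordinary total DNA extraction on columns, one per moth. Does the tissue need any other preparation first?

Fractions would matter if I were enriching mitochondrial DNA for a shotgun library. With this moth's thoraces, the 6,000 × g pellet that follows a 1,000 × g clearing spin is rich in nuclear DNA, so I would keep the supernatant and pellet it at 13,000 × g. But my traces will come from a PCR product, and the specific primers pick out the mitochondrial target from total DNA. Separating fractions would only add handling. I'll run the forty column extractions, amplify COI and send the products for sequencing.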